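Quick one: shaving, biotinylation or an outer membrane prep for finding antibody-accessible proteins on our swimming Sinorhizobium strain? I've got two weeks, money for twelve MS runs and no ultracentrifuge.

I'd use shaving. It fits your time and equipment, and protease access is a reasonable first guide to antibody access.

1. Grow four independent cultures to mid-exponential phase and confirm motility. Split each into shaved and mock samples, using eight runs and leaving four for a pilot pair and repeats.
2. Pellet 10 to 20 mL at about 3,000 g and wash gently twice, since flagella shear easily. Resuspend in 1 mL of PBS with about 10% sucrose.
3. Shave with 5 µg of trypsin for 15 to 20 minutes at 30°C, checking for damage with propidium iodide.
4. Spin, filter at 0.22 µm, and digest both sets overnight with fresh trypsin. Desalt and inject equal volumes, mocks first.
5. Sort proteins by predicted localisation, then rank the surface-anchored ones by enrichment over mock. Expect plenty of flagellin, and keep it as a candidate if flagellar binding suits your purpose. List soluble secreted proteins separately, even if absent from the mocks. Trypsin can change their release or recovery from flagellated cells, so they can look surface exposed. This may apply to Sinorhizobium too, so count them only if cell staining agrees.

Biotinylation with sulfo-NHS-SS-biotin is the better fallback if the pilot yields little, as many outer membrane loops resist trypsin, but it can label periplasmic proteins too. Skip the membrane prep, which is awkward without an ultracentrifuge and doesn't show exposure.

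Book the instrument now and aim to run the pilot by day four. Surface polysaccharides can block antibodies where trypsin gets through, so confirm your best hits by staining intact cells.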